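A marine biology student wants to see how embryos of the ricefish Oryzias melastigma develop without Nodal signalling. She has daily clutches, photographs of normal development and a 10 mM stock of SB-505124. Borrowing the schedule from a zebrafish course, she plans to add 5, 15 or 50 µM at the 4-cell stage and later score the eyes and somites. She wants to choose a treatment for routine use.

**Why might all three concentrations fail her?**

They all begin during cleavage. Zebrafish tolerate this, but Japanese medaka, a close relative of her fish, reportedly disintegrate when exposed before the blastula stage. Given only 7.5 µM as blastulae, they stay whole and develop somite loss, severe central nervous system defects and frequent cyclopia. Varying dose alone could miss a similar window.

**How should she redesign the experiment?**

She should cross several starts, such as 4-cell, early blastula and late blastula, with several doses, such as 3.75, 7.5 and 15 µM. The middle dose takes 0.75 µL of stock per mL. She should stage by morphology, leave the drug in and include solvent controls. The medaka evidence comes from one strain in one laboratory, so her species needs its own test.

**How does she choose among the conditions?**

She scores survival and defects separately, then takes a stage that preserves survival and the lowest dose giving consistent defects. If treated embryos fall apart while controls live, she should examine timing first.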